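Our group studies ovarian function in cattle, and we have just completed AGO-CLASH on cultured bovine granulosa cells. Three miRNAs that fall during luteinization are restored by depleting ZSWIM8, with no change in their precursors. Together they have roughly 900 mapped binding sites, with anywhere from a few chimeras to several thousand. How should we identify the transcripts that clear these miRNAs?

Build your shortlist around 3′ pairing, which usually drives the change in AGO that leads to degradation. A site with thousands of chimeras may just be an ordinary target that is plentiful or ligates easily. Accept the reads as evidence of contact, and avoid a high cutoff.

Add about 10 upstream nucleotides to each UTR or noncoding peak and model its duplex. Retain it if the seed matches perfectly, any following mismatch run is seven or shorter, and the miRNA's last 13 nucleotides include at least six adjacent pairs. Next, map the sites to the human genome to obtain vertebrate phyloP scores. The seed match and the 3′-pairing segment must each score above zero.

For the survivors, compute the minimum free energy against the miRNA's 3′ region by itself. Knock down the three or so most stably paired candidates per miRNA, and confirm hits by removing the genomic site.

Findings from different labs are mixed, and the conservation filter would miss a cattle-specific trigger. Before committing, check whether bovine counterparts of known triggers come near the top for their miRNAs.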